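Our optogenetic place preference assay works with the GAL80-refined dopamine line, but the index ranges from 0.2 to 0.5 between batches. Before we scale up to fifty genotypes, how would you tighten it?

I'd standardize retinal feeding and fly state first, after checking how much of that spread is just sampling. With 20 flies scored at one moment, chance alone gives a standard deviation of about 0.2 per group. Compare the variation within and between your existing batches. If batch means scatter no more than their standard errors predict, you mainly need more replicates.

For real batch effects, retinal is my first suspect because it degrades in light. Use single-use frozen aliquots, make food weekly at 0.4 mM, and feed adults for three days in darkness. Then fix rearing density, age (say four to seven days), sex and a three-hour testing window. Hunger changes dopamine-driven behavior, so keep time off food identical, and allow 48 hours after CO2.

Next, check the rig. Measure irradiance at the arena floor daily, and hold conditions near 25°C and 60% humidity. Run one intensity series and pick the lowest level on the plateau, where small drifts matter least. Swap the lit quadrants within each trial and average the last 10 to 15 seconds of each 30 to 60 second period, which cancels side bias. Track walking speed too, since sluggish flies can look indifferent.

As a pilot, test two independently reared batches side by side on three days. Differences that follow the batch implicate rearing or food, while shared daily shifts implicate the rig or room. If rearing seems responsible, image a few brains from strong and weak batches for variable GAL80 suppression. A split-GAL4 is the fallback if you find it.

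For the screen, start with eight to twelve groups of about 20 flies per genotype, randomized and spread over at least three days and two crosses. Run your current line and an empty-driver control daily, treat each group as one replicate, and include day in the model. Avoid dividing by the positive control, which adds its noise, and retest hits from fresh crosses.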